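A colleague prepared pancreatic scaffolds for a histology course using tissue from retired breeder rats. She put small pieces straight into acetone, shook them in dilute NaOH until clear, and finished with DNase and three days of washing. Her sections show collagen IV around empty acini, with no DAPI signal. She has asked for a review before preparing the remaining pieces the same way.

Images like these arise when extraction dissolves the cells and leaves the basement membranes that surrounded them. Each empty outline marks a former acinus, provided the matrix is strong enough to hold its shape alone.

That condition can fail in embryos and newborns. Their pancreatic matrix may pack into a dense mass even after mild alkali, which is why it is stabilized with the carbodiimide EDC, at 5 mM for 5 minutes, before any cells are lysed. Retired breeders are fully grown, however, and the open acini are what one expects of mature matrix. She has no reason to add a crosslinker.

The remaining pieces should go through the same procedure. She should keep their sizes similar, take each out of the alkali once it clears, and rinse well between reagents. The usual quality checks are enough: a native section for comparison, a cytoplasmic stain, and a membrane marker such as E-cadherin, since DAPI reports only DNA. If those are satisfactory, the slides are ready for teaching.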